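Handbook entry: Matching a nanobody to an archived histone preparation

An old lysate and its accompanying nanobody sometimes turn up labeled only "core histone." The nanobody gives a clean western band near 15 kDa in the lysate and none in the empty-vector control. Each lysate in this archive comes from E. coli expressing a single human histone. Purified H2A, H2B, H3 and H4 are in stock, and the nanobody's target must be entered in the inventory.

1. Check what the sample contains. Where histone partners migrate together, they may reassociate on the membrane and produce a band that requires both. These lysates contain only one core histone, since E. coli has none of its own, so mixed lanes and overlays are unnecessary.

2. Run each purified histone separately, at about 0.5–1 µg, beside the lysate. Equal loads make the signals comparable.

3. Stain with Ponceau before probing, so that failed transfer is not mistaken for failed binding.

4. Record the reactive histone as the target, because it suffices for binding.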